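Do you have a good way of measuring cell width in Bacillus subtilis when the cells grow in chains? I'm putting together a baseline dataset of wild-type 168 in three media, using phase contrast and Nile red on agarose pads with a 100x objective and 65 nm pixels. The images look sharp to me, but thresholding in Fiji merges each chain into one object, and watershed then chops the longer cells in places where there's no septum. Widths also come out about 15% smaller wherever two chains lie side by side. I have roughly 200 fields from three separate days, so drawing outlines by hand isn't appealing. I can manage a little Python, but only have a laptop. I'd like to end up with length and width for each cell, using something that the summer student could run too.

I'd segment on Nile red, which shows the septa that phase contrast misses, using Omnipose. Your 15% narrowing is probably overlapping phase halos shifting the threshold, so measure width from the membrane too.

1. Try the pretrained bact_fluor_omni model on about ten fields covering all media and days. A laptop should manage the full set overnight.
2. Check the masks against about 50 hand-measured cells, with a fixed rule such as splitting only at complete septa.
3. Take length along each mask's midline, extended to both ends.
4. For width, use scikit-image's profile_line to draw perpendicular profiles, five pixels thick, away from poles and septa. Fit both membrane peaks to subpixel precision and take their median separation. Expect roughly 0.8 to 0.9 µm.
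5. Compare touching and isolated chains. Adjacent membranes blur together, so if a difference remains, report widths only from cells without side neighbours.
6. Put everything in one notebook that turns a folder into a CSV and outline overlays for the student to check.

If Omnipose misses septa, trace each chain's midline and split it at Nile red intensity peaks. If installation is the obstacle, MicrobeJ keeps you in Fiji, though it needs more manual correction.

When comparing media, use each day's median as the replicate, giving three per medium.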